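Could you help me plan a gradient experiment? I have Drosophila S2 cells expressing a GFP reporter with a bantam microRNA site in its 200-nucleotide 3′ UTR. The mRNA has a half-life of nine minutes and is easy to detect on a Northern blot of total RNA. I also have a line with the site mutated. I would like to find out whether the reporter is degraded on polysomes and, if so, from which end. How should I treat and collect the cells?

The usual approach is to freeze ribosomes while transcription continues, which preserves signal but lets newly made full-length mRNA dominate the blot. You could easily miss the fragments. Instead, cut off the supply for about one half-life first, so that existing transcripts move into decay unreplaced.

1. Add actinomycin D to 5 µg/mL and wait nine minutes. This interval is your most important choice. The intact fraction is roughly 2^(−t/half-life), so nine minutes leaves half, whereas 36 would leave about 6%. You need not slow elongation beforehand.
2. Leave the actinomycin D in and add emetine to 100 µg/mL for ten minutes. It arrests ribosomes irreversibly and prevents runoff.
3. Harvest, lyse in hypotonic buffer with 0.2% Triton X-100, clear the extract and separate it on 15–40% sucrose.
4. Blot the fractions and hybridize separately with 5′ and 3′ coding-region probes. Decay running 5′ to 3′ behind ribosomes gives shorter polysomal species that only the 3′ probe detects.
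5. Include a four-minute interval and a culture given only emetine. Choose the condition with the highest ratio of fragments to full-length RNA that still gives a readable blot.
6. Compare absorbance traces to make sure actinomycin D has not altered the polysomes.
7. In another culture, replace emetine with harringtonine at 2 µg/mL for five minutes. Actively translated mRNA should move to lighter fractions.
8. Put your mutant line through the chosen schedule. It should give far fewer fragments if bantam drives the decay.

Your short UTR should help fragments resolve from intact RNA. Still, support for this enrichment is qualitative and rests chiefly on one reporter, so do not skip step 5. Because you are deliberately enriching fragments, do not convert their intensity into steady-state levels or decay rates.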